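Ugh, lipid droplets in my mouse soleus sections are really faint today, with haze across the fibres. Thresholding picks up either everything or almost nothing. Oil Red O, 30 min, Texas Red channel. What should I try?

Try a fresh working solution first, as old or precipitated Oil Red O gives weak droplets and dirty background. For the triethyl phosphate method, make the stock at 5 mg/ml in 60% triethyl phosphate, mix three parts with two parts water, and filter just before use. Stain for your usual 30 minutes, rinse three times for 30 seconds in water, then wash for 10 minutes in gently running tap water. Short washes leave haze.

The next suspect is lipid being extracted or smeared. Fix in 4% formaldehyde made from paraformaldehyde, avoid acetone and alcohol fixation, and keep any Triton brief. If you use the isopropanol method, limit the 60% rinse to a few seconds. Mount in aqueous medium without pressing the coverslip, and image the same day.

Otherwise, it may be the imaging. Soleus is rich in mitochondria and fairly autofluorescent, which shows up when weak staining forces long exposures. Check the filter cube and exposure, and clean the objective, especially if oil could have reached a dry lens.

The quickest way to separate these is to look at today's slide in brightfield. Crisp red droplets point to the fluorescence setup, a diffuse pink wash suggests poor rinsing or smeared lipid, and almost no colour means weak dye or little lipid. Then stain neighbouring sections with old and fresh solution, alongside a block that worked before and a no-dye control. If only the good block stains, suspect thawing or low lipid in today's sample. Haze in the no-dye control is autofluorescence or optics.

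For existing images, try rolling ball background subtraction in Fiji, with a radius larger than your biggest droplet, but restain if you can't see distinct droplets by eye. Don't pool these with well-stained batches. If fresh dye still disappoints, use BODIPY 493/503 at about 1 µg/ml for 30 minutes in the green channel, ideally on a confocal.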